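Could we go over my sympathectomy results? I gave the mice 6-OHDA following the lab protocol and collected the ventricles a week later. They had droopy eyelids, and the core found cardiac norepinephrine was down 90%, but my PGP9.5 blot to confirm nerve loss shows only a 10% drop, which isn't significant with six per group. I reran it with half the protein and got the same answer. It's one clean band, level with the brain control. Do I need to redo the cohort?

No, keep the cohort. Ptosis and a 90% fall in norepinephrine are good evidence that the sympathectomy worked.

The likeliest explanation is that most PGP9.5 (UCHL1) in mouse ventricle comes from cardiomyocytes, which far outweigh the nerves. 6-OHDA spares them, along with sensory and cholinergic fibers, so even complete sympathetic loss would barely lower the band. A clean band can't tell you which cells made the protein, and your half-load rerun makes saturation unlikely.

For a second confirmation, blot the same lysates for tyrosine hydroxylase, normalized to total protein, where I'd expect a large drop. To show fiber loss directly, stain any remaining tissue for tyrosine hydroxylase and PGP9.5, counting only fibers outside myocytes and comparing matched regions with controls. Report norepinephrine as your main validation, and drop the PGP9.5 blot as a measure of innervation.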